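You might hastily call the channel CALHM6 inactive. Macrophages can make plenty, yet removing calcium, which opens a related channel, releases no detectable ATP through it. Give the cells a few hours of immune stimulation, though, and release that depends on CALHM6 appears. The channel probably waits inside until it is called to the surface.

Now take Cas13, an enzyme steered to its RNA targets by a guide. Guides made from the customary U6 promoter remain largely nuclear, so a good one can look useless against a cytoplasmic message. Have it exported, and it performs better. In both cases, knowing that something is made tells us little about whether it is where it's needed.

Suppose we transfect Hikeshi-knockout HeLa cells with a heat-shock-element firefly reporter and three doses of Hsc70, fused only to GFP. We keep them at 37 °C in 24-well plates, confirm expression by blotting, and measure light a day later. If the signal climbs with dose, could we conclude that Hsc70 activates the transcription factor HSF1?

Our blot, like the abundant channel, establishes only production. HSF1 sits mostly in the nucleus, and these cells lack Hikeshi, Hsc70's import carrier. We have the guide's predicament in reverse, with the agent outside and the target inside, so we should expect to miss repression.

Here the comparison runs out, because our stranded protein has other work available. Firefly luciferase is an unstable cytoplasmic client of Hsc70. Untargeted Hsc70 does raise luminescence in these cells, perhaps by prolonging the enzyme's life, though that explanation is untested. We could mistake a repressor for an activator.

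So, no. Overexpression won't replace the carrier. Add a classical nuclear localisation signal, which uses importins instead, and expect light to fall with dose. Image that construct beside untargeted and export-tagged versions. To examine the enzyme, express it constitutively, with and without chaperone, and measure how much activity survives two hours in 25 μg/ml cycloheximide. Finally, measure HSPA1A and DNAJB1 transcripts. More light with better survival and unchanged transcripts points to stabilisation. Consider real activation only if the transcripts rise too.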